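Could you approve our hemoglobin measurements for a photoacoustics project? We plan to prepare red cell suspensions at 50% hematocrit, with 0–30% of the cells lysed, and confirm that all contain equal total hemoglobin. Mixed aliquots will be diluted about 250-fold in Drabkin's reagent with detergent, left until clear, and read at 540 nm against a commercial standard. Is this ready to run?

You are comparing amounts of a pigment that is packaged differently from tube to tube. That can mislead if the differences survive into the measurement, probably because particles scatter light and change where it is absorbed. In concentrated blood, near-infrared photoacoustic amplitude falls roughly in proportion to the fraction lysed, even with all the hemoglobin still present.

Your aliquots, however, lose those differences before they are read. The reagent lyses every remaining cell and converts the hemoglobin to one stable colored form. Each cuvette then holds a clear, dilute solution whose absorbance is proportional to concentration, whatever the original lysis. Go ahead as planned: blank on the reagent, read at 540 nm, and calculate total hemoglobin from your standard and dilution factor.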